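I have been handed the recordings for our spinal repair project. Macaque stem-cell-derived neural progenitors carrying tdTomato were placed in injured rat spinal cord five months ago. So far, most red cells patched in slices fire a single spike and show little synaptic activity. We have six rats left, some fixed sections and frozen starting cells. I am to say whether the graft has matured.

Before calling it immature, I need to know which neurons we could see. Reporters can shut off as progenitors differentiate. If that tracks maturation, our pipettes have been passing over the best-developed cells. The evidence is thin and comes from human grafts, so I must check it in ours.

I'll confirm that the starting cells are nearly all red and watch for fading as they differentiate in culture. The sections matter most. I'll stain for NeuN and a donor marker validated in macaque, pick donor neurons with red hidden, and then score native tdTomato against what is targetable in live slices. That gives each rat's visible fraction, f. If DCX-positive donor cells are visible more often than mature ones, our sample leans young.

If a proportion v of red neurons receives input, the graft-wide proportion lies between fv and fv + 1 − f, before sampling error. To narrow that range, I'll patch and dye-fill dark cells, confirming their origin afterward. They may be immature too. Until then, my conclusions cover red cells only.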